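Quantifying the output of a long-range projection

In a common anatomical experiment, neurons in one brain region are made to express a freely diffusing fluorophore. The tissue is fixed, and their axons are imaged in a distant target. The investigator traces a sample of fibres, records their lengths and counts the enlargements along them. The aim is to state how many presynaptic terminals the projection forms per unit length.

A freely diffusing label displays volume and does not identify synapses. Enlargements may be hollow or contain only mitochondria, and synapses can occur on the shaft between them. Larger enlargements may be synaptic more often, but size is no guarantee.

Begin with raw varicosity density, N/L, the count divided by the length traced. To convert it, examine the same axons by volume electron microscopy. Determine p, the proportion of optical varicosities bearing synapses, and search the shafts to determine s, the proportion of all presynaptic sites detected optically. Bouton density is then pN/(sL). Its uncertainty should include both proportions and the variation among axons or animals.

Non-synaptic varicosities can make up about a third of the count, or only a small minority. The evidence is limited and differs between laboratories, with pathway and technique not yet separated as causes. Any borrowed factor therefore needs checking in the preparation at hand.

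Where calibration is impractical, publish raw density with a sensitivity range, listing the values assumed for p and s. The two errors need not cancel.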